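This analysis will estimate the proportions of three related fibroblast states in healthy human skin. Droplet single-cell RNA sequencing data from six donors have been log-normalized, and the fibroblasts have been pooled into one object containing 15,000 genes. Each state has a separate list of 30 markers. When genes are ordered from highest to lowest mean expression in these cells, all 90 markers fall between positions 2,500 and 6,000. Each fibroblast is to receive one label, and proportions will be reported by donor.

We will use SCANPY's score_genes with its usual 25 bins and label each cell by its highest score.

That rule can merge related states when markers lie in the top expression bin. Because that bin spans such a broad range, its controls match individual markers poorly and shift each list by a different amount. Such lists call for expression-matched controls, as in Adjusted Neighborhood Scoring. Here, however, the top bin holds about 15,000 / 25 = 600 genes, and no marker ranks above position 2,500. All markers occupy narrow bins, where the standard controls already have similar means.

We will therefore score the three lists once on the pooled fibroblasts, assign labels, and only then split the counts by donor. Routine quality control will confirm that each score averages close to zero and will display the scores across independently defined clusters. Continuous scores will accompany the labels so that transitional cells remain visible, and we will interpret them relative to the fibroblasts sampled.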